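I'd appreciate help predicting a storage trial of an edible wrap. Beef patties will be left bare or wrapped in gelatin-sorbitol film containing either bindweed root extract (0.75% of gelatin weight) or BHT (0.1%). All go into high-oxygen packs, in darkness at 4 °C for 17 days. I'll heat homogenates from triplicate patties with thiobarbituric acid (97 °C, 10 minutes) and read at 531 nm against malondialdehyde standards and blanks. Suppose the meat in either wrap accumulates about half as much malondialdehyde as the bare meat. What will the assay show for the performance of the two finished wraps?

Malondialdehyde forms a pink adduct with thiobarbituric acid, and blank-corrected absorbance at 531 nm is proportional to its concentration within the standard range. Other lipid oxidation products add some color, so the result is reported as TBARS, but they generally rise and fall with malondialdehyde. Bare beef held in high oxygen for 17 days should give a strong signal.

The gelatin film could supply some of the protection itself by slowing oxygen's access to the meat. That would matter if you wanted to know how much the extract contributes, which would take an additive-free film. You are comparing finished wraps, however, so any barrier effect is a real part of their performance, and both share the same base film. Less malondialdehyde gives less color whichever component prevented its formation.

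Expect both wrapped groups to read about half the bare patties' value, in mg malondialdehyde equivalents per kg of meat. The bindweed and BHT wraps will perform about equally, each reducing measured lipid oxidation by roughly 50%.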